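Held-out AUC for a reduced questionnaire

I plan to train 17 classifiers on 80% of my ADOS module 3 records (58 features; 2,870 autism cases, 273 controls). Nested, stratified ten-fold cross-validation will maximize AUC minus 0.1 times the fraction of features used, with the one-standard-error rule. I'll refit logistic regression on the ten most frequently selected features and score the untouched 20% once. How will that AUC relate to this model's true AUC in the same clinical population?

The held-out AUC should be an essentially unbiased estimate of this model's true AUC. All the comparing, tuning and feature selection happens within the training 80%, and one fixed model is then scored once on records that influenced none of those choices.

You might wonder whether the feature penalty undermines this by shaping the shortlist. It could certainly affect which items are chosen. Each feature costs about 0.0017 AUC, and the one-standard-error rule pushes further towards sparse models, so among correlated ADOS items a different penalty could yield a somewhat different ten. That would matter if you claimed these were the uniquely best items. To bias the test estimate, however, the choice would have to draw on the test records, and it does not. If the penalty picks a poorer set, the model's true AUC falls and the held-out AUC reflects that fall.

What remains is sampling error. A random 20% contains about 574 cases and 55 controls, and the controls largely set the precision. For a true AUC around 0.90–0.95, expect a 95% interval of roughly ±0.03–0.05, which you can calculate by DeLong's method or a stratified bootstrap. The class imbalance does not itself inflate AUC.

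So the straightforward reading holds. Your held-out AUC will lie within a few hundredths of the true value for this ten-feature model in the same population, with no systematic optimism.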